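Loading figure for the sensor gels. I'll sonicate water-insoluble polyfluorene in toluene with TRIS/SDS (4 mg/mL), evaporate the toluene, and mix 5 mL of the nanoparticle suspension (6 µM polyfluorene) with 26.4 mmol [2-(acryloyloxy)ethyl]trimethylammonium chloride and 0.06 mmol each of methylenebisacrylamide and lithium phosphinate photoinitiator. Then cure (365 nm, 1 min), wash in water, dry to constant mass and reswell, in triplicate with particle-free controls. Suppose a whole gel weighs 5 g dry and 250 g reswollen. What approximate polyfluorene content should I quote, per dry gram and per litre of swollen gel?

Let's start with what goes in. We have 5 mL at 6 µM, which is 30 nmol of polyfluorene. Our 26.4 mmol of monomer, at about 194 g/mol, weighs 5.1 g, so a 5 g dry gel is consistent with nearly all of it ending up in the network. The 20 mg of SDS barely affects that mass.

Now we should ask whether washing removes the particles, since nothing bonds them covalently and the particle-free controls wouldn't tell us. We would need to lose a few tens of percent to change an approximate figure. Polyfluorene won't dissolve in water, so it would have to leave as whole particles. Spreading 0.06 mmol of crosslinker through 250 mL gives us a rough junction spacing of 20 nm at full swelling, somewhat more if crosslinking is imperfect. Particles made this way are typically tens of nanometres to around a hundred across, and we form the network around them.

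Charge helps us too. The particles carry anionic dodecyl sulfate, while the network is densely cationic, which favours sticking. To escape, a particle would have to cross millimetres of attractive mesh with openings around its own size or smaller. We might lose a little from the surface, but substantial leaching is unlikely. That same attraction could clump particles during mixing, although this wouldn't change the total in a whole gel.

So we divide 30 nmol by 5 g and quote about 6 nmol per dry gram. Taking the swollen density as 1 g/mL, we have 0.25 L, giving about 120 nmol per litre, or 0.12 µM. We should label these as nominal loadings calculated from the feed, on the same molar basis (repeat units or chains) as the 6 µM stock.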